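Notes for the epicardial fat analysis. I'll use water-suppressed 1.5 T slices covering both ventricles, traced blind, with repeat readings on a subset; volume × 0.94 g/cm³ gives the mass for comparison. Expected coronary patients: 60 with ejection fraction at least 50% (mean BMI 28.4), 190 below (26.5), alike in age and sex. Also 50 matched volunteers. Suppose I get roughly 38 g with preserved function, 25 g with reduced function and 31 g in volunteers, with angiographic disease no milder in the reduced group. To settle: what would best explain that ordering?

Water suppression leaves fat bright, so tracing measures the whole periventricular depot, which grows with adiposity and shrinks in catabolic states. Could BMI alone explain the gap? The preserved group's BMI is only 7% higher, against 52% more epicardial fat. Even if fat rose two or three times as steeply as BMI, most of the gap would remain. Milder coronary disease cannot explain the low value either.

The best explanation is that epicardial fat is increased in coronary disease but depleted as the ventricle fails, plausibly through increased lipolysis, eventually falling below volunteer levels. That sequence is an inference from a cross-sectional association, which cannot establish which change came first.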